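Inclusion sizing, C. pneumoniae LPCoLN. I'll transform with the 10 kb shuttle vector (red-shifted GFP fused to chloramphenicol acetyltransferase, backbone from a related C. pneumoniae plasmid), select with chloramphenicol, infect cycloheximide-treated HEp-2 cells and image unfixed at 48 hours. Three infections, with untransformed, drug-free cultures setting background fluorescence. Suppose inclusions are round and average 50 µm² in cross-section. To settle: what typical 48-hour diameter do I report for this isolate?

The measured bacteria carry a vector and make GFP, so could that burden shrink their inclusions? Several copies of 10 kb add only a few percent to a roughly 1.2 Mb genome, LPCoLN naturally carries a similar plasmid, and one soluble fusion protein should cost little and give no reason for a change in shape. Diameter also scales with the cube root of volume, so even a 10% volume deficit would remove only about 0.3 µm, too little to alter the rounded figure. For round inclusions, d = 2√(50/π) = 7.98 µm. I'll report a typical 48-hour diameter of about 8 µm, measured live in GFP-labelled LPCoLN in HEp-2 cells.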